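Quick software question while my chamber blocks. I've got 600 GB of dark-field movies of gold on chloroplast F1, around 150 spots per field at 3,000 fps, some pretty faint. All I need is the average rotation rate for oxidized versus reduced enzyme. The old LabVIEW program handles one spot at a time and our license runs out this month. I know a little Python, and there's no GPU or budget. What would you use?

I'd use a short Python script with NumPy and SciPy. Your spots stay in place, so you only need to locate them once per movie, and an ordinary CPU is plenty.

Average the first thousand frames to bring out faint spots, find them with trackpy.locate, and cut a box about 9 pixels wide around each. Read the movie in chunks, using tifffile or numpy.memmap, and save the background-subtracted centroids for every box. If faint centroids are too noisy, try Gaussian-weighted ones.

For each spot, subtract the mean position and run scipy.signal.welch on x + iy, with two-sided output and segments of a few seconds. Subtract reverse power R from forward power F, ignoring slow drift, and fit a Gaussian, whose center gives the rate. Select rotors by sum(F − R)/sum(F + R), starting at 0.15 and tightening until almost none pass without ATP. Keeping only clear circles can favor slow beads, and angle tracking loses turns on noisy ones.

For spots with clear orbits, also unwrap the angle and divide net turns by total time, reporting this subset separately. That includes pauses, which matters because oxidation may mainly change the time spent paused.

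Use identical selection rules for both conditions and compare across chambers. Before the license expires, run a dozen bright and faint spots through LabVIEW as a check, and export any movies in a format only it can read.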